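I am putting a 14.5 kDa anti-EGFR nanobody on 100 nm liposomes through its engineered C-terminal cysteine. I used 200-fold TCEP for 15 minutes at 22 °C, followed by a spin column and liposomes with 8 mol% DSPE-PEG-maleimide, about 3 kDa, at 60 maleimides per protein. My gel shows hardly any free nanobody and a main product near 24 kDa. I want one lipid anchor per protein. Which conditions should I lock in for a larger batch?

Use a milder reduction and halve the maleimide-lipid before you scale up. The attachment number is roughly (conjugate mass − free nanobody mass) / PEG-lipid mass, which for you is (24 − 14.5) / 3, or about three. TCEP can apparently open the internal disulfide even though it is buried, and your surface can then capture all three thiols. The loss of free protein cannot reveal this, and you should not write off the shift as odd PEG migration.

1. Treat one aliquot with 200-fold TCEP for 5 minutes at room temperature and another for 15 minutes on ice. Keep your present treatment as a harsh reference. Spin-desalt each immediately.
2. Prepare liposomes with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid to compare with your 8% formulation at equal total PEG. Expect poor yield if you drop to 1–2% maleimide.
3. Couple each aliquot to each formulation at pH 7.4 for 2 hours at room temperature, then overnight at 4 °C. Keep your 60 maleimides per nanobody, which is within the workable range of 12–500.
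4. Quench with 100-fold cysteine over maleimide. Run SDS-PAGE beside free nanobody before dialysis removes the uncoupled protein.
5. Look for one, two and three anchors near 17.5, 20.5 and 23.5 kDa. A band around 29 kDa suggests dimer.
6. Measure conjugated / (conjugated + free) and the share of conjugate at 17.5 kDa, and choose conditions that keep both high. A heavy band that gives way to a lighter one with gentler treatment indicates over-reduction. More free protein suggests too little reduction or maleimide.
7. Test binding on EGFR-positive and EGFR-negative cells, including competition with free nanobody.

These starting values come from gels of a single nanobody, and your disulfide may be more or less stable. Harm to binding from extra anchors is possible but unproven. If you need the exact count, obtain a mass spectrum.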